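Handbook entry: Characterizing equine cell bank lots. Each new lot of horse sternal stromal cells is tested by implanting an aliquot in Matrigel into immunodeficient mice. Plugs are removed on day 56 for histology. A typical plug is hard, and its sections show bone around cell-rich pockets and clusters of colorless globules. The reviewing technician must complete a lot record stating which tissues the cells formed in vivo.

The customary shortcut is to tick "fat" and "marrow" from H&E alone. However, surviving Matrigel can pass for fat cells, and infiltrating leukocytes for marrow, so the record could certify tissues that never formed.

1. Keep half of each plug for cryosectioning. Oil Red O cannot work once paraffin processing has removed the lipid.
2. Run Oil Red O and perilipin with matched preparations of horse fat. This also verifies that the antibody recognizes equine protein.
3. Enter "adipocytes" only for perilipin-encircled globules with accompanying lipid signal, because shape proves nothing. If both are absent, enter "non-adipocytic spaces, probably matrix," as neither stain detects gel itself.
4. Enter "marrow-like" only when the pockets resemble a native marrow slide, including sinusoids, megakaryocytes and immature blood cells. Mature neutrophils and macrophages alone suggest inflammation.
5. Attribute a tissue to the lot only after co-staining with a validated donor marker, because mouse cells also enter plugs.
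6. Record missing fat as "not observed," because the lot might produce it under other conditions.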